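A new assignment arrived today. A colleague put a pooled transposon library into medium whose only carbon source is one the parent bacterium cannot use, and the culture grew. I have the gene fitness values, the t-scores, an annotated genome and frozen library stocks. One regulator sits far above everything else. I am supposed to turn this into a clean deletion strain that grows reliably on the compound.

What did the winner actually beat? Its competitors were hardly dividing, so its score tells me little about whether it grows well. Each cell also had just one gene disrupted. If two repressors shut off different parts of the route, the strain I need was never in the flask.

I should therefore keep every regulator with fitness over 1 and t over 4. To sort them, I will thaw the library and screen related compounds, some used well and some poorly, plus an ordinary control. A faint hit that becomes strong on a relative, but not on the control, interests me. It interests me more if adjacent catabolic genes score negatively there and could provide steps that the winner's targets lack.

My temptation will be to make singles and combine whichever work. That would discard a partner that helps only once the other repressor is gone. I will start both in-frame singles and the double together.

There is little precedent here, and no deletion supplies a missing enzyme. Replicated growth curves against the parent, on the target and its relatives, will show whether the second deletion earns its place.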